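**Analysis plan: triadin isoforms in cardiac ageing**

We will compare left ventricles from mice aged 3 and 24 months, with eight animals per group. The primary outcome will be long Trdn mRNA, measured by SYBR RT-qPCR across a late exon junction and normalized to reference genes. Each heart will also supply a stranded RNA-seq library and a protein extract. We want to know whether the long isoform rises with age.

Before any qPCR, we will inspect sense-strand reads at both ages beside the internal Trdn-as promoter, located by open chromatin, H3K4me3 and H3K27ac. We will look for a first exon that splices into later Trdn exons and receives no splices from earlier ones. Normal mouse heart makes such an RNA. It has no open reading frame, yet gives the same late-junction product as the long mRNA, so an age difference in that product could belong to either.

Where this exon appears, we will proceed as follows.

1. We will identify the triadin proteins in each group by western blot.
2. We will map the short isoform's last exon, then trial a forward primer before the promoter with a reverse primer beyond it, in an exon absent from the short form.
3. We will validate that pair on skeletal muscle confirmed to contain long triadin, against heart containing the internal RNA without long protein.

The new pair will supply the primary outcome if it passes. Late-junction values will be reported only as shared-exon expression.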